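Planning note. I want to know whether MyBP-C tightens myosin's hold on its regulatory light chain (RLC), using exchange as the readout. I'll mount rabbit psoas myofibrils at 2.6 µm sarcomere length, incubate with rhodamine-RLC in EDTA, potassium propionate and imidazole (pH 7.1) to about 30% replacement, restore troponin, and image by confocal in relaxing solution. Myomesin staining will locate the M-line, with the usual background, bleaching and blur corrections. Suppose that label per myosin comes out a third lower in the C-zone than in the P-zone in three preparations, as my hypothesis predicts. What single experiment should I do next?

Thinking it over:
Before removing MyBP-C, I should ask what else distinguishes these zones during exchange. Optical spillover and the bare zone could distort a region as narrow as the P-zone, but I have corrected for blur and expressed label per myosin. Slow diffusion is also unconvincing, since RLC is small and a myofibril is only about a micrometre across.

The thin filaments are harder to dismiss. At 2.6 µm, each Z-line is 1.3 µm from the M-line, and rabbit psoas thin filaments are about 1.1 µm long. Their tips therefore stop roughly 0.2 µm from the M-line, close to where the P-zone gives way to the C-zone. My exchange solution contains no ATP, so C-zone heads can bind actin in rigor while most P-zone heads have none within reach. Attachment constrains the lever arms and could plausibly alter RLC release. Imaging in relaxing solution would not erase a pattern laid down earlier, and all three preparations would share the same geometry.

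Would extracting MyBP-C settle it? Extraction can be incomplete and disturb other proteins, and it would leave the overlap boundary in place, so a partial effect would be ambiguous. Adding ATP is no cleaner, because EDTA removes the magnesium needed for normal relaxation, and troponin is being depleted too. Changing length separates the explanations with the chemistry untouched. At about 2.1 to 2.2 µm, thin filaments cover both zones while MyBP-C stays where it was.

My next experiment is to repeat the exchange at that full overlap, alongside 2.6 µm myofibrils from the same preparation. I will measure sarcomere length in the exchange solution, since that is when overlap matters. If the C-zone deficit disappears once P-zone heads can also bind actin, I will attribute it to rigor attachment. If it persists at similar size, MyBP-C becomes a much stronger explanation. I am sure the overlap risk deserves this test, though I cannot yet say whether it accounts for any of the missing third.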